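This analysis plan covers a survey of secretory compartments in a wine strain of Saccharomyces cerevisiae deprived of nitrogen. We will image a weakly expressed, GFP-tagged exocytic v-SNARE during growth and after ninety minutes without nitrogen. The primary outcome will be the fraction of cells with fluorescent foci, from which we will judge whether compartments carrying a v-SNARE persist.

The outcome could depend on the reporter. In acetate-starved BY4741 derivatives, weakly expressed GFP-Snc1 becomes diffuse for unknown reasons, falsely suggesting compartment loss, while GFP-Snc2 remains bright on a few enlarged puncta. Because our strain and stress differ, we will score matched strains carrying each fusion, using identical settings before and during deprivation. Tagged Drs2 or Tlg2 will be used to identify the trans-Golgi network. Should neither fusion retain foci, we will immunoblot for both before inferring loss. GFP-Snc2 will be our default reporter, and diffuse GFP-Snc1 alone will not count as compartment loss.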